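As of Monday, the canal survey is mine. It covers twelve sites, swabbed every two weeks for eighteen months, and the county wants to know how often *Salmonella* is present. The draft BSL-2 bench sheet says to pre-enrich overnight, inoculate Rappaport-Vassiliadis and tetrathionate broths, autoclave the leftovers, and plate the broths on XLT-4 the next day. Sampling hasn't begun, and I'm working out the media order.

The line about leftovers bothers me. That pre-enrichment may be the only place from which I can recover some of the canal's *Salmonella*. Both broths can fail on the same sample, perhaps because life in water leaves cells too stressed for them. I could be autoclaving something like one positive in ten, or more in a bad season.

So I'll order three XLT-4 plates per swab, plus extras for purification. Two are for the broths, and the third gets a loopful of pre-enrichment on transfer day. All go at 37°C, with readings at 24 and 48 hours. I'll purify as many as three likely colonies and confirm them by agglutination. Confirmation from any plate is enough, and nobody enters "not detected" until all three have come up empty.

This has to begin with the first collection, or the change could later look like rising contamination. I shouldn't promise the county a particular gain, because the evidence is thin and incubation conditions may matter. I'll track it each month as direct-only positives divided by total positives, and see whether including them alters our seasonal picture.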